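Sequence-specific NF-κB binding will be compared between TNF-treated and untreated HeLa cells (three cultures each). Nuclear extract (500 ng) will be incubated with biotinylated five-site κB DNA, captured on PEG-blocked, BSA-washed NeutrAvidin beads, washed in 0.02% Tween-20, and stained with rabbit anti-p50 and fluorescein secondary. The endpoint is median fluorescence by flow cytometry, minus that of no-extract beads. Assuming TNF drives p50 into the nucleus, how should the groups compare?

Subtracting no-extract beads removes bead fluorescence and antibody sticking, leaving signal that depends on the extract. That could include p50 held on the bead surface or on DNA outside the κB sites, which would also rise with nuclear p50. To account for the result, however, this would have to rival binding at the sites themselves. That is unlikely with only 500 ng of extract, blocked beads and detergent washes, because p50 dimers bind κB sites orders of magnitude more tightly than unrelated DNA, and each probe offers five. A mutated-site probe would measure this minor share, but should not change the direction of the comparison.

Untreated nuclei contain some p50, largely as homodimers, so they should read modestly above the blank. TNF triggers IκB degradation and adds p50–p65 dimers that are ready to bind. Taking one corrected median per culture, the three TNF-treated cultures should show clearly higher fluorescence than the three untreated ones, reflecting more p50-containing NF-κB bound to κB DNA.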